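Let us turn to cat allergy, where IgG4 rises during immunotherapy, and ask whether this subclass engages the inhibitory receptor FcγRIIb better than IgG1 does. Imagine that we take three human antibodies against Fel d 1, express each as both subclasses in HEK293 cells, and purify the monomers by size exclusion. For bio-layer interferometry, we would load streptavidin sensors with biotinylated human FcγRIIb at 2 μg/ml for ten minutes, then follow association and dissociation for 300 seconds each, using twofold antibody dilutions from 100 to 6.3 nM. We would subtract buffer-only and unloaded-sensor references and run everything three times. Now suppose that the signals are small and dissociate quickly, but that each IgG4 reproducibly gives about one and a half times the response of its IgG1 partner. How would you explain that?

We can start with what the sensor should see. FcγRIIb binds monomeric IgG weakly, with dissociation constants of roughly several micromolar. At 100 nM we occupy only a few percent of the receptors at most, so small signals and fast dissociation are expected. In this range, response is approximately proportional to receptor loading times concentration divided by the dissociation constant. The subclasses have nearly the same mass, so a larger response suggests tighter binding.

Could the HEK293 cells have created the difference? Fc glycans influence receptor binding, and recombinant glycans differ somewhat from those in serum. But both subclasses come from the same human host line, and the large effect of fucosylation concerns FcγRIII. We would need a consistent subclass-specific shift of about 50% at FcγRIIb across all three pairs. Glycans might adjust the exact ratio, but they are an unlikely main explanation.

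Could purification or storage leave more aggregates in the IgG4? A small amount could matter, because multivalent material binds a receptor-coated surface avidly. However, we have isolated monomers, and aggregates should leave a slowly dissociating tail, whereas our signals fall quickly.

What about the streptavidin surface and biotinylated receptor? The unloaded sensors account for sticking to the surface, and the buffer references account for drift. Both subclasses see the same receptor preparation, and random loading differences would not repeatedly favour IgG4 in every pair.

The best explanation is therefore that the IgG4 constant region binds FcγRIIb modestly better than that of IgG1, by roughly one and a half times in affinity if binding capacity is equal. Both interactions remain weak. We cannot extract reliable absolute affinities this far below saturation, so for those we would titrate into the micromolar range. Whether this advantage produces stronger inhibition by Fel d 1 immune complexes would need a cell assay.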